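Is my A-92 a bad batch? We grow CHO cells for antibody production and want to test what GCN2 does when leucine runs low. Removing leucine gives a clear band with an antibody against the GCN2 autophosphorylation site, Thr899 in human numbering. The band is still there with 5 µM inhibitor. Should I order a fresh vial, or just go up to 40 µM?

Blot for phospho-eIF2α (Ser51) and total eIF2α before doing either. A-92 can shut down phosphorylation of this substrate at concentrations that barely affect GCN2's own phosphorylation, so your vial may be fine. Going severalfold higher risks having the drug trigger the very response you want to prevent.

Treat fed and leucine-starved cultures with vehicle or 1.25, 2.5, 5, 10 and 20 µM, using your normal timing. Work out the phospho/total ratio for each lane. From those ratios, calculate (starved with drug − fed with vehicle) / (starved with vehicle − fed with vehicle).

Take the first concentration that brings this close to zero, provided that fed cells at that concentration stay at or below baseline. Those fed lanes are how you tell drug-induced stress from incomplete inhibition. A surviving phospho-GCN2 band is no reason to go higher.

Experience varies among labs, and CHO cells may behave differently, so compare with a GCN2 knockdown. If other eIF2α kinases are active during starvation, the level in starved GCN2-deficient cells becomes your target.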